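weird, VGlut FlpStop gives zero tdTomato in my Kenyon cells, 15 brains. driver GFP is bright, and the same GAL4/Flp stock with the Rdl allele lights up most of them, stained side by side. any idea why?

Most likely the VGlut locus is shut down in Kenyon cells, which are cholinergic, whereas Rdl, a GABA receptor, is strongly expressed there. FlpStop's tdTomato is driven by UAS, but it still sits in the host gene's chromatin, so a good allele can stay completely dark when the gene specifies a transmitter the cell does not use. The mechanism is uncertain, as a silent locus could block either Flp access or reporter expression. Your Rdl control clears the driver, Flp and staining.

The other real possibility is that the VGlut stock is wrong or its cassette is faulty, or that you scored progeny that inherited the balancer.

To separate these, check your selection markers and cross the same VGlut stock to UAS-Flp with the broad nSyb-GAL4 or a glutamatergic driver such as OK371-GAL4. Expect a reproducible subset of red neurons even with nSyb. That means the allele works and your zero is a valid result for Kenyon cells. If those flies are blank too, check the cassette by PCR and get a fresh stock. Dark cells may still have inverted, so if that matters, PCR for the inverted junction in sorted GFP cells, with a no-Flp control. Whole brains are easier, but a band could come from other cells in the driver pattern.

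If the locus is silent, there may be little VGlut to remove, so check expression before investing more. If you still need the manipulation, use VGlut RNAi or cell-specific CRISPR.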